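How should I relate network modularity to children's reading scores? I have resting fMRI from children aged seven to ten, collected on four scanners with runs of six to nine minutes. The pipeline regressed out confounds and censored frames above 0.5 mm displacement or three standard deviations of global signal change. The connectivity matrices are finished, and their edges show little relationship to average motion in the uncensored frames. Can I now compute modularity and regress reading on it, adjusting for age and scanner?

**Best answer:** First find out whether those edges depend on how many frames each child lost. Modularity inherits whatever noise or bias is in the matrices, and if poorer readers also lose more frames, that could produce an apparent reading effect.

Your motion check cannot settle this. It averages what survived censoring, so a child missing half a run can resemble one missing almost nothing. It also overlooks losses caused by global signal jumps.

Give each child three numbers: censored frame count, fraction of frames kept, and the mean displacement you already have. Because your runs differ in length, count and fraction need separate tests.

Taking one scanner at a time, since pooling can introduce confounding, correlate each number with every edge across children. Plot the density of those correlations. Next, randomly reassign the numbers among children many times and recalculate to get a chance density. With both curves on the same grid, sum the lower height at each point and multiply by the grid spacing. You want more than 0.95 for each of the three numbers.

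If any misses, take another look at confound removal and at each child's edge histogram. Expect a peak around zero and a mildly positive mean. Drop corrupted scans and normalisation failures you cannot repair. Also drop children with a kept fraction under Q1 − 3 × IQR or motion over Q3 + 3 × IQR, using your sample's quartiles and interquartile range. Raw counts would unfairly penalise longer runs here.

Now rerun all three checks. If necessary, remove the child with the smallest kept fraction and repeat, stopping when all pass. A long string of removals calls for different denoising.

Only after locking those choices should you run your regression, reporting overlaps from before and after exclusion. The 0.95 target is a convention, and evidence that it protects behavioural associations is lacking. See whether your reading coefficient changes when you add kept fraction as a covariate.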